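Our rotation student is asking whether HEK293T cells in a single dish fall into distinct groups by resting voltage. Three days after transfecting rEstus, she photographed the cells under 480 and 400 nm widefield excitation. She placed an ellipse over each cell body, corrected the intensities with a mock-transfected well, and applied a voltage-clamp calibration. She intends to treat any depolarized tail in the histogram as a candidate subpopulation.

This analysis could produce a tail even if every cell had the same voltage. Each ellipse includes internal compartments, presumably endosomes and Golgi, where sensor may glow under 400 nm light while staying dark at 480 nm. The more of this unresponsive signal a cell carries, the more depolarized it seems. An extra fifth in F400 can move a typical resting cell by about 15 mV. The mock well has no sensor, so it cannot supply the correction, and one calibration curve cannot remove an error that differs among cells.

Replace the ellipses with narrow rings following the membrane in the 480 nm image. Erase arcs that contact internal spots at 400 nm. Use exactly those pixels for R = (mean F480 − background480)/(mean F400 − background400), and refit the clamped cells using rings too.

The case for rings rests on qualitative observations, so add a control. With 1 µM gramicidin, cells should cluster around 0 mV. Look inside any strongly positive stragglers at 400 nm before trusting a subpopulation.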